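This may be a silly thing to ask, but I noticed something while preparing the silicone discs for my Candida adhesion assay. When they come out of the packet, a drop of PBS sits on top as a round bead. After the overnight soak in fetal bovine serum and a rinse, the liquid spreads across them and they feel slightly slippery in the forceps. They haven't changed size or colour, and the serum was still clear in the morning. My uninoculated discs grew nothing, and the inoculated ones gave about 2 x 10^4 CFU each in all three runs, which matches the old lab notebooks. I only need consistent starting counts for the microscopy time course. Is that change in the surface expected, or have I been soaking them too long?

Yes, that change is expected, and you haven't soaked them too long. Bare silicone is hydrophobic, so PBS beads on it. Serum proteins adsorb to the surface and form a thin conditioning film, which lets liquid spread and can make the discs feel slippery. That film is the purpose of the soak, since it mimics the coating a device acquires in the body, and overnight is a standard time for Candida work.

Your controls support this. The serum stayed clear, the uninoculated discs grew nothing, and three runs at about 2 x 10^4 CFU that match the old notebooks are just the consistency you need.

Go ahead with the time course, keeping the soak time, temperature and rinse the same. Use one serum lot throughout if you can, because lots can differ in their effects on adhesion and germ tube formation. Keep the discs wet between rinsing and inoculation, and hold them by the edge so that you don't scratch the area you'll image.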